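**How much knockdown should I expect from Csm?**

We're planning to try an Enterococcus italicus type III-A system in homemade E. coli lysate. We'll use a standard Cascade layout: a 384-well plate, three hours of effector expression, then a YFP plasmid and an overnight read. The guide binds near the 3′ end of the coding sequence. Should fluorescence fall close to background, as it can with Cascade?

**Highest-voted answer**

Your forecast borrows both a procedure and its performance from a different kind of effector. The size of a response depends on the molecule and the assay together, so after swapping the molecule, you can't assume that a helpful step even acts in the same direction.

The three-hour lead is a case in point. It pushes Cascade towards complete repression, yet can leave otherwise active Ligilactobacillus salivarius Csm showing none. With no known cause, I can't say whether your species and lysate will follow suit. I would be prepared for YFP near the nontargeting level, which could easily be mistaken for a dead system.

Start instead with all plasmids in the lysate at time zero, using 1 nM effector and 0.5 nM reporter, and read for 16 hours at 29°C. Include several guides near the 5′ end, because a late target like yours may also conceal activity, though that rule is tentative. Once a guide represses, run it with and without the lead, normalising each to a nontargeting reaction on the same schedule. That should show whether your complex tolerates pre-expression. Until then, keep adding the plasmids together.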